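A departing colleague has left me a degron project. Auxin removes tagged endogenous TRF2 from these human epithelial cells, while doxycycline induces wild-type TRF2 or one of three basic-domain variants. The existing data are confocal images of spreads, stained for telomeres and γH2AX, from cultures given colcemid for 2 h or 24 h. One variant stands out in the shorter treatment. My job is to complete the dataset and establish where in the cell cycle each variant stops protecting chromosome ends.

What can the shorter treatment tell me? It reflects earlier damage provided that mitotic deprotection needs its customary four hours or thereabouts. But I'm altering a protein that helps set that clock, and one changed residue can apparently advance it. Using a degron does nothing to remove this ambiguity. Above all, I need to see interphase nuclei for all three variants.

First, I'll set up undepleted controls, depleted cells with empty vector, wild-type rescue and each variant rescue, keeping depletion and induction schedules matched.

Second, I'll split each culture three ways. One portion gets no colcemid and supplies nuclei. The others get 100 ng/mL for 2 h or 24 h and supply spreads. I'll score 45 nuclei, 15 metaphases and 30 metaphases, respectively, in each of three biological replicates.

Third, I'll establish that I can see interphase failure at all. Depletion should increase damaged telomeres in nuclei, and inducing wild type should prevent that.

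Fourth, I'll subtract the wild-type rescue average from each variant average within every preparation and replicate. Nuclei and spreads don't reveal foci or sister telomeres equally, so there will be no subtraction between them.

Fifth, I'll make the calls. Extra nuclear foci leave inheritance open as a source of the early signal. Extra foci at 2 h without extra nuclear foci indicate accelerated mitotic deprotection, in which case 24 h minus 2 h misses the beginning of it. Extra foci only at 24 h mean that a long arrest remains necessary and the conventional subtraction is reasonable.

Finally, I'll compare late counts with undepleted controls, because surplus wild-type TRF2 can suppress the ordinary arrest response. For any phospho-site, I'll test both alanine and aspartate, looking for opposite effects before arguing for regulation.

The evidence for acceleration is narrow, resting on ectopic mutants in fixed fibroblasts, so my cells must supply their own answer. I could also overlook a fleeting late-G2 defect. If that would change our conclusion, I'll score G2 nuclei and try briefer arrests.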